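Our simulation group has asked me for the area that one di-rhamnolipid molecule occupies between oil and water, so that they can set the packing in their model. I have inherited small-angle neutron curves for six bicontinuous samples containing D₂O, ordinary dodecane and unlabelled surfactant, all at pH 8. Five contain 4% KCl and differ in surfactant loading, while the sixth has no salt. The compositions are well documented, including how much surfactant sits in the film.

The last step is easy: area per molecule is (S/V)/n, where S/V is the specific interface and n is the number of interfacial molecules per sample volume. Any excess in S/V therefore goes straight into their model as overly loose packing.

An excess is likely here. Hydrated sugar heads seem to scatter as a layer of their own, so a single-step Porod fit returns too much area and too little roughness. Without salt, the charged surfactant may leave no valid Porod region, and the area could be about half again too large. The mechanism is unproven and the size rests on geometric comparisons, so I need to test each curve.

First I get the period d and correlation length ξ from a Teubner–Strey fit to the peak alone, remembering that multiple scattering can depress ξ. Next I fix the background from independent information, so that it cannot absorb extra signal, subtract it, and provisionally fit I = Kq⁻⁴exp(−q²t²).

Then comes the plot that decides whether K is usable, q⁴exp(q²t²)I versus q. I need a flat stretch past the peak. A hump that persists as I vary the background and roughness t within reason disqualifies the fit, however good a narrower window looks.

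With Q = ∫q²I dq handled uniformly, I calculate S/V = πφ(1−φ)K/Q, taking φ as oil volume over oil-plus-water volume. I compare a = (d/2)(S/V)/[φ(1−φ)] with the expected 6–7, since even salted samples can run high. The absolute-intensity route shares K and cannot settle this. Across the series, log d against log S/V should have a slope of −1 once strongly shouldered curves are excluded.

Where there is a plateau, I will send an apparent molecular area, along with a. Where there is none, I will withhold the fitted area and t, and send only 14φ(1−φ)/(dn), marked as model-dependent. I cannot borrow a salted value for the sixth sample, because salt changes the real area.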